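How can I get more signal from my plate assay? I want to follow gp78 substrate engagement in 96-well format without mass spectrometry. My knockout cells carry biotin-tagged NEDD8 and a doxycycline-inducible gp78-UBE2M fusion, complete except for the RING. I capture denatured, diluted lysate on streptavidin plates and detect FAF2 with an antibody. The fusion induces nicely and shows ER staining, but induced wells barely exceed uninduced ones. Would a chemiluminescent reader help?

Check the construct before changing readers. Induction and ER staining do not show that it transfers NEDD8. With its membrane region intact, RING-deleted gp78 can make a nearly inactive fusion, which limits a plate assay just as it limits proteomics.

Make two more UBE2M fusions, one with just the CUE domain and one running from CUE through G2BR. These look like mere docking sites for ubiquitin and E2, but they can support FAF2 labeling without any membrane anchor. Why they work better is unsettled.

Induce all three side by side, with unfused gp78 as your reference. Blot for the fusion, for overall NEDD8 conjugates, and for modified FAF2 in a denaturing pulldown. Build the plate assay around a version that raises both labeling signals. The evidence behind this advice is qualitative, so measure your own assay window.

Add wells with unfused UBE2M and a binding-defective CUE fragment. CUE may recognize ubiquitin chains made by other ligases, so confirm any interesting change with intact gp78.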